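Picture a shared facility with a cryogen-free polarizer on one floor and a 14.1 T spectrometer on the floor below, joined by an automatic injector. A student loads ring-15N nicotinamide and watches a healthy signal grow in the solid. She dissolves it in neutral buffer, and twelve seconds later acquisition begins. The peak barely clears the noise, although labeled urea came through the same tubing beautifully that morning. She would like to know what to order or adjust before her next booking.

Spectra like hers arise between the two magnets. At low field and neutral pH, this ring nitrogen has a T1 of only a few seconds, so twelve seconds erases about 99 percent of the polarization. Proton exchange is the suspect, though nobody has proved it.

You might object that the pKa is just 3.35. Yet the lifetime goes on rising many pH units above that, so we choose the pH by how much signal survives. You might also suggest heavy water, a radical filter or magnets around the tubing. None of those rescues the neutral solution, and once you are in base, heavy water tends to lower both T1 and polarization.

What she needs is ordinary water containing 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH, set to pH 13. She should leave the stock free of base to avoid hydrolysis, confirm pH 12–13 at the outlet, and acquire without neutralizing. No protective additive or guiding magnet is required.

Experience differs between laboratories, so try it yourselves at pH 7, 9 and 13, holding the delivery time fixed.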